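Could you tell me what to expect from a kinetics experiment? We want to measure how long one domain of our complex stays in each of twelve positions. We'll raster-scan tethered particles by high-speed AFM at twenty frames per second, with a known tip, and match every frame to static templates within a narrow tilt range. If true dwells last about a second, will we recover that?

Notice that your analysis allows change between frames but forbids it within them. A model that cannot adjust the faulty part will adjust something else. In cell lineage work, re-dating a tree whose shape is frozen can exaggerate growth, perhaps because the dates must accommodate cells on the wrong branches.

Your frozen element is the pose, and the state label does the accommodating. Each false label interrupts a dwell, so I'd expect dwells that are too short and rates that are too fast, though I can't say by how much.

Motion between scan lines deforms the outline enough for whole-image matching to choose wrong conformations, even with your tip and tilt constraints. Simulate it by jittering the pose for every line, starting with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane. Train a classifier and denoiser, and count their false switches on held-out simulations of a single state. Take dwells from the classified states, fitting orientation only afterwards.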